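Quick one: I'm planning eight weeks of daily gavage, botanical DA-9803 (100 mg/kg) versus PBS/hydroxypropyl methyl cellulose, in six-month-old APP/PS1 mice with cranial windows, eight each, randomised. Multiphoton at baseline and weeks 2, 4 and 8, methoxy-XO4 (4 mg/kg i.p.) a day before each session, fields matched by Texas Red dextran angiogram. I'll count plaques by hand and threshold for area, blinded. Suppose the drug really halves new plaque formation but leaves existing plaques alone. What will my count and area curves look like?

Each count is the baseline population plus the plaques formed since. Six-month-old APP/PS1 mice already have deposits and are still adding them, so halving formation halves only the increment. As an illustration, if controls go from 100 to 140 plaques, treated mice go from 100 to 120, ending just 14% lower. If the imaged volume captures few new plaques, that gap will be hard to resolve.

The botanical or vehicle could conceivably reduce methoxy-XO4 binding and mimic prevention. However, hydroxypropyl methyl cellulose is essentially unabsorbed, and an extract constituent would need to reach the brain and occupy enough amyloid sites to make brightly labelled plaques uncountable. Nothing given suggests this. Stable plaque-to-background intensity in the matched baseline plaques would confirm that it is negligible.

Area is a less direct measure of this effect because existing plaques keep growing in both groups, while new ones start small. If new plaques supplied roughly a third of the control area gain, treatment would reduce that gain by only a sixth.

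Both count curves should therefore rise, with the treated curve climbing at about half the control slope, without a plateau or a fall below baseline. They will probably overlap at week 2 and be furthest apart at week 8. Both area curves should also rise, but stay closer together. The clearest comparison will be newly appearing plaques per matched volume per mouse, where the expected treated-to-control ratio is about 0.5.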